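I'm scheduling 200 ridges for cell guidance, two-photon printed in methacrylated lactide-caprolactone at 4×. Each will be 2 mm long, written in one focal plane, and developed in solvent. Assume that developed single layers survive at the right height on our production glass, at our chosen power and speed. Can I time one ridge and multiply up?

You might fear that the ridges will wash away, but your exposure already survives development on that glass.

Relying on single-layer measurements does invite a question, because a lone piece can't show how well pieces will join. In tall prints with this resin, it overestimates usable layer spacing about fivefold, probably because weakly cured margins give way in solvent. That forces extra layers and upsets schedules.

However, the problem requires one layer to sit on another. Your ridges occupy one focal plane, so the calibration represents the finished product. Keep your power and speed, time one ridge including the stage move, multiply by 200, and add your usual setup and development time.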